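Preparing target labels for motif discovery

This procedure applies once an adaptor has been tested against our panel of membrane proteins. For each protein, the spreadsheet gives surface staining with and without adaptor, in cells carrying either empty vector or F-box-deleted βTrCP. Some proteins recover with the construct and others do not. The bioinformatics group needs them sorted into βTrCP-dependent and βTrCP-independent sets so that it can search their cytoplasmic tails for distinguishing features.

1. Label unrescued proteins "unresolved". The construct can miss dependent targets at every dose while rescuing others, which would contaminate the independent set.
2. Retest in sequence-verified βTrCP1/βTrCP2 double knockouts and separate add-backs, because the paralogs overlap but may not be interchangeable.
3. Divide staining without adaptor by staining with it. Assign "dependent" when knockout pushes this toward one and add-back reverses it. Assign "independent" only when it holds despite rescue of a known target.
4. Compare wild-type and ligase-binding mutant adaptors throughout. Never label from the mutant alone, since it may lose other partners.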